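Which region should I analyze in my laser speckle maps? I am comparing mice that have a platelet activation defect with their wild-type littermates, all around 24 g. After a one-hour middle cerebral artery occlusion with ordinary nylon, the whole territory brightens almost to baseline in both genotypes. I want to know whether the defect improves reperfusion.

Coat the filament with collagen before worrying about regions. Ordinary nylon blocks flow mainly mechanically, so your wild types recover too well to reveal a benefit on any imager.

Repeatedly dip heat-blunted 6-0 nylon in 1 mg/ml fibrillar aggregometry collagen and air-dry, targeting about 5 µg per filament by batch weighing. Collagen activates platelets and may leave flow around a third of baseline. This is not yet well established, so confirm a lasting deficit in wild types against equally thick bare filaments. Then compare genotypes, keeping the 60-minute occlusion.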